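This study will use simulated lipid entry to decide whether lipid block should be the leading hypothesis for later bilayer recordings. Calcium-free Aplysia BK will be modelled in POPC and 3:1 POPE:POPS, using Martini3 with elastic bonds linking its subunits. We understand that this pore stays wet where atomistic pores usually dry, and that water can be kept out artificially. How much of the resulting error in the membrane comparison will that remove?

We will pair a water-excluded pore with a wet control in each membrane, without assuming that this removes any fixed share of the error. Exclusion corrects the presence of water and sharply increases lipid entry, which otherwise reaches about half the amount in atomistic tail block at most. It also practically eliminates the membrane difference. That agreement may partly reflect an artificial void that any lipid fills, so natural dewetting could still preserve a difference.

Cavity water will be removed and repelled by V = ½k(R − r)² within a distance R of the centre of a pore-lining backbone ring. Starting from R = 1.1 nm, we will tune R and k to dry only the cavity. Paired systems will share backbone restraints and all other settings. Each condition will receive tens of microseconds, with uncertainty taken from independent replicas. Water, headgroup, tail and distinct-lipid counts will be compared with atomistic values.

Composition effects will be tabulated separately by hydration. A difference found only in wet pores will not justify making lipid block the leading hypothesis.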